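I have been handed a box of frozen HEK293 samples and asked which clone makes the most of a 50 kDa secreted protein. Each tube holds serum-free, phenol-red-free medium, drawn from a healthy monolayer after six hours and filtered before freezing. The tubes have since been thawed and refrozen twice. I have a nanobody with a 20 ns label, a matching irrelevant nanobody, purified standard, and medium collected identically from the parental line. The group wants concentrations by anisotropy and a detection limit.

Anisotropy reports how quickly the probe tumbles, so anything that slows it can look like target. In a freeze-thaw cell lysate, I would first suspect DNA and RNA, which stay in the supernatant through a hard spin, and I would digest them before believing any blank.

These tubes never held lysate, though. The medium spent only a short time over intact cells, and it was filtered before it went into the freezer. The repeated thawing therefore had no cells to rupture. Trace nucleic acid is no reason to add a nuclease incubation, so I will run an ordinary binding assay.

First, I will thaw everything in the same way, spin out any precipitate, and bring samples and standards to one temperature, since temperature changes viscosity.

Second, I will check the probe in buffer. From r = r0/(1 + τ/θ), taking r0 as 0.4, τ as 20 ns and θ as 0.6 ns per kDa, I expect roughly 0.12 for a free 15 kDa nanobody and up to about 0.26 for the complex. I will also read medium without probe to see whether it fluoresces appreciably.

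Third, I will make a standard series in the parental medium, keeping below saturation. Samples that read too high will be diluted in that medium so that the matrix stays constant.

Fourth, I will add the same amount of probe to every well, wait 10 minutes and read. From each value I will subtract the reading of a companion well containing the irrelevant nanobody, then convert the difference to concentration using the curve.

Fifth, I will measure replicate parental blanks and calculate the detection limit as 3.3 times their standard deviation divided by the low-end slope.

Finally, I will correct for dilution, collection volume and cell number before ranking the clones. Nothing about these samples calls for further preparation.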